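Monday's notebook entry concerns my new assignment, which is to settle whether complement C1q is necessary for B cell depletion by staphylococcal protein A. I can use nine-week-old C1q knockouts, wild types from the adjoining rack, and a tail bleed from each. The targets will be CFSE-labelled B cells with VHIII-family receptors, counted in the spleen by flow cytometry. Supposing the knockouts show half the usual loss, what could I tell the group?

Above all, I need to examine the antibodies in those bleeds. I'll measure total IgG, individual subclasses and protein A-binding IgG by immunoassay. Protein A relies on the recipient's IgG, and mouse subclasses range from fully effective to apparently useless at the same dose, so similar totals won't reassure me.

A halved response would look like a requirement for C1q. Yet C1q-deficient mice given human IgG deplete about twice as well as they otherwise do, which puts them level with wild types.

If the sera are alike, I'll go to C1q add-back or acute blockade in wild types. Otherwise I need eight groups, crossing genotype, IgG supplementation and protein A versus vehicle.

The supplemented animals will get 1 mg of human polyclonal IgG intraperitoneally, 24 hours ahead of the labelled cells. I mustn't borrow a monoclonal VHIII-family IgG2a for this, since protein A can then kill the mice quickly. Four hours after transfer, I'll give 1 mg of endotoxin-free protein A, or vehicle, by the same route. I'll count splenic targets 72 hours later. Each mouse's depletion will be 1 − (its recovery / mean vehicle recovery), with the denominator drawn from its own genotype and IgG condition.

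If the genotypes converge, my slide will say that C1q is not required when human polyclonal IgG is provided.

My benchmate asks, "How much can you trust that rescue, and what if it doesn't work?"

I can trust it to restore depletion in C1q-deficient mice. It won't explain the original deficit, and it might conceal a real contribution from C1q. If the group cares about a partial role, I'd first try pooled wild-type mouse IgG with a submaximal protein A dose, though that approach is unproven. If the gap stays open despite human IgG, I'll give the knockouts purified C1q and test its role directly.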